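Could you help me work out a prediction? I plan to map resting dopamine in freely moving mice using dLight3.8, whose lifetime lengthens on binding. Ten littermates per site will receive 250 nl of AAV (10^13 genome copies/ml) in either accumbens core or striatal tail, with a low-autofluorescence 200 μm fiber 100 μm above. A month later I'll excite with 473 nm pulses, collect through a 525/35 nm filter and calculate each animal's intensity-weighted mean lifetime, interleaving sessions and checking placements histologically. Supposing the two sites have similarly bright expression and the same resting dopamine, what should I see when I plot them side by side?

Lifetime reports the balance of bound and unbound sensor, so the same sensor at the same dopamine concentration should give the same value wherever it sits. The question is whether anything else in your collected light differs enough between sites to separate them.

The main candidate is autofluorescence. Flavins and lipofuscin emit in your band, have their own lifetimes and need not be equally abundant in core and tail. They shift an intensity-weighted mean by their share of the photons multiplied by their lifetime difference from the sensor. As a rough estimate, a 2% share with a 1 ns difference shifts it by 20 ps, but only the part that differs between sites creates a gap. Even a quarter more background at one site would add only about 5 ps. To mimic a substantial dopamine difference of, say, 100 ps, the background shares would have to differ by about ten percentage points. That is unlikely with similarly bright expression, a low-autofluorescence fiber just above the injection and two regions of striatal gray matter. It would matter in a dim or mistargeted animal, which photon counts and histology should reveal.

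I also considered differences in blood absorption or fiber coupling. These change how many photons return, but scarcely change their timing, and they affect the mean appreciably only if background is already a large share. Interleaving takes care of slow instrument drift.

You should see two overlapping clusters of ten points with essentially the same mean lifetime, and a between-site difference whose confidence interval most likely includes zero. Any residual optical offset should be small compared with the scatter between mice. The shared value may sit slightly away from that of pure sensor because of common background, but the side-by-side comparison should correctly show matching resting dopamine.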